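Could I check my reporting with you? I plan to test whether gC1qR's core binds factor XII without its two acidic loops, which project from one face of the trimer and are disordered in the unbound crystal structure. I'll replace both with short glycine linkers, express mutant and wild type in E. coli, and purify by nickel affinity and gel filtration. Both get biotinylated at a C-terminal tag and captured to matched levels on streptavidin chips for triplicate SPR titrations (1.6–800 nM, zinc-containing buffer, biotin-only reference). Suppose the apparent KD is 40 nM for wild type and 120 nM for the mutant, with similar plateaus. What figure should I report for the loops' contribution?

My first question is whether the mutant would still have an intact core, because otherwise I could be charging the loops for a folding defect. Projecting loops that are disordered in the crystal are unlikely to supply much of the packing that holds the trimer together, so glycine linkers should be tolerated if they span the gaps. Gel filtration will also expose aggregation or failed assembly. To explain a threefold shift through inactive protein, I would need a defect that changed affinity while preserving capacity, yet a misfolded fraction would mainly lower the plateau. Similar plateaus at matched capture argue against that. A subtle local change remains possible, but with a trimer-sized elution peak I have little reason to favour it.

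I also wonder whether the titration reaches far enough to compare those plateaus. At 800 nM, simple binding gives about 95% occupancy for wild type and 87% for the mutant, so both curves are adequately covered. Multiple sites on the trimer could make the fitted constants composite values, which is a reason to keep the word apparent, but the matched comparison remains useful.

The ratio is 120/40, or three. Assuming 25 °C, I get a binding free energy difference of RT ln 3, about 0.65 kcal/mol or 2.7 kJ/mol. I would avoid saying that the loops provide two thirds of the binding, because energy scales with the logarithm of KD, and the mutant retains about 9.4 of the wild type's 10.1 kcal/mol at the usual 1 M standard state.

I would therefore report that replacing both loops weakens apparent affinity about threefold, from 40 to 120 nM, equivalent to roughly 0.65 kcal/mol, with the uncertainty from your titrations. That is the net effect of the two replacements together. The loops contribute modestly, and the core binds factor XII well without them.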